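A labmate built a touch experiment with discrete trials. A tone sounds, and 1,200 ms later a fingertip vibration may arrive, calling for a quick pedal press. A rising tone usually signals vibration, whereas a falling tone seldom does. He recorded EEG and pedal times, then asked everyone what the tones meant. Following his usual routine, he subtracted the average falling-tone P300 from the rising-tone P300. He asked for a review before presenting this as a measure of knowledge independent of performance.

The subtraction cannot yet support that description. Listeners who understand the tones still prepare only intermittently, and the larger P300 seems to mark the occasions when they do. A hesitant listener could understand perfectly and show little difference.

He should begin by joining each tone to its pedal time, retaining correctly detected vibrations. Early and late blocks need separate analyses, as do listeners who could and could not explain the tones. He should measure parieto-occipital P300 at roughly 300–600 ms and the central contingent negative variation, which marks preparation, at 600–900 ms. Both finish before the vibration.

The first essential comparison fixes behaviour. Each falling-tone trial is paired with an unused rising-tone trial of similar pedal time from the same listener, choosing the closest in the session. The matched effect is mean(rising − falling amplitude), computed at tolerances of 5, 10 and 15 ms.

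The second fixes the cue. Rising-tone trials are cut into thirds by pedal time, and the fastest are paired with the slowest within listeners. The speed effect is mean(fast − slow amplitude).

He should plot both beside his original difference, with intervals accounting for listener grouping, and use cluster-based permutation tests outside the windows. Losing the matched effect while recovering the original pattern from speed would indicate cue use, and knowledge should then come from the interviews. A matched effect at every tolerance would support sensitivity beyond speed.

Matching needs overlapping pedal times and overrepresents listeners who disregard the tones, so he should report residual timing differences and pairs per person. Any cross-listener pairs should be dropped in a repeat analysis. Unaware listeners provide a control for alertness.

Few vibrations follow falling tones, which weakens individual scores and could conceal a small knowledge effect. Neither comparison establishes cause. Results elsewhere are inconsistent, so he needs to find out whether this account fits his task.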